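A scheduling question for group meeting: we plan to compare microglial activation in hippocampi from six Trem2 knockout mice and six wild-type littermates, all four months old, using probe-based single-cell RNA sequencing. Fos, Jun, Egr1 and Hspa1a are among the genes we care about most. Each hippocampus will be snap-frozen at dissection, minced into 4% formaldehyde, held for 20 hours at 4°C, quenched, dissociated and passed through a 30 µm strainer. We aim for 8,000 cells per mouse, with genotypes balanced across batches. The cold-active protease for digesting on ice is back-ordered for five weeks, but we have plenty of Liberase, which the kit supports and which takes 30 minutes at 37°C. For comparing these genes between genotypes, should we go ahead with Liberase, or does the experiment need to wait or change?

Fos, Jun, Egr1 and Hspa1a are exactly the genes that live microglia induce during warm digestion, and Trem2 loss could alter that response, so balancing batches wouldn't necessarily cancel it. What I need to know is whether these cells can still respond when they meet the Liberase.

The tissue is alive during dissection, so some induction is possible there, but snap-freezing ends it and the choice of protease has no bearing on that interval. Next it thaws as it is minced into formaldehyde. Small pieces in cold fixative have very little opportunity to transcribe, and again both enzymes would inherit the same material. Could an unfixed core survive? A mouse hippocampus is thin even before mincing, and 20 hours in 4% formaldehyde is ample for penetration. Quenching consumes the remaining fixative without reviving anything. By the 37°C step, the cells have been frozen and crosslinked, and cannot mount a transcriptional stress response.

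Could the warmth instead lose RNA that is already there? Thirty minutes at 37°C is far too mild to reverse crosslinks substantially, short probe targets tolerate some fragmentation, and the kit supports this digestion. Dissociation may shear off microglial processes and release some RNA from neighboring neurons, but that comes with breaking up fixed brain, and I have no reason to think a cold protease would reduce it. It might even release fixed cells less efficiently.

At the strainer, microglial cell bodies are comfortably smaller than 30 µm. They will be a minority of the cells captured: assuming a typical 5 to 10%, I would expect about 400 to 800 per mouse. That is reasonable for comparing expression across six animals per genotype, and littermates in balanced batches cover the main remaining sources of bias. Nothing here would improve with a five-week wait.

The cold protease protects against a response of living cells, which this protocol has already stopped before digestion. I am highly confident that Liberase will not induce these genes, and I would go ahead with it as planned.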